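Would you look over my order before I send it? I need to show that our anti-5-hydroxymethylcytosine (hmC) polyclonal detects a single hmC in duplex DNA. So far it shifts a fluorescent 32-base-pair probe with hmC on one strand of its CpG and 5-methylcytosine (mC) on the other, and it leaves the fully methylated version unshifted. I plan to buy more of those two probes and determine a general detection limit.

Add the same duplex with hmC opposite unmodified C. An antibody can shift hmC/mC clearly yet barely shift hmC/C, even when concentrated, although each contains one hmC. Your negative control misses this because mC can support recognition without being bound itself.

Anneal with excess unlabelled strand, titrate antibody against all three probes, and compare shifted/(shifted + free). If hmC/C lags behind hmC/mC, report separate detection limits, or denature samples to detect hmC regardless of partner. Evidence for this comes from just one polyclonal, so let your own curves decide.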